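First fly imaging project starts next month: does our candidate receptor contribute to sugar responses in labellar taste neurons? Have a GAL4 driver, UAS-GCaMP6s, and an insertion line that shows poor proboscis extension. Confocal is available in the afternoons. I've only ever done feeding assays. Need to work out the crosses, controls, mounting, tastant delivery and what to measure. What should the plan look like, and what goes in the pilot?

I'd compare sucrose responses in mutant and control flies by imaging the taste neurons' axon terminals in the subesophageal zone (SEZ), which leaves the labellum intact for stimulation. Use the pilot to get dependable control responses while the crosses run.

1. Check which chromosomes carry the three elements, and confirm that the driver labels sugar neurons, as Gr64f-GAL4 does. Allow six to eight weeks for balanced stocks, longer if you need recombination or backcrossing.
2. Build homozygous mutants, heterozygotes and background-matched controls, each with one copy of GAL4 and GCaMP6s. Check by RT-PCR that the insertion disrupts the transcript. Order a deficiency and start a UAS rescue now, since the behavioral defect could come from the background.
3. Use females aged 3 to 7 days, starved for about 20 hours with water. Chill briefly, secure the neck in a slotted holder, and wax the proboscis extended, keeping the sensilla clean and dry. Open the head cuticle under saline and clear the tissue covering the SEZ, sparing the labellar nerves.
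4. Deliver tastants from a capillary on a micromanipulator, watching contact with a side camera. Give water, then 10, 100 and 500 mM sucrose for about five seconds each, rinsing and waiting two minutes between them.
5. Image one plane with a 20x to 40x dipping objective, low 488 nm power, an open pinhole and at least 3 frames per second. Measure peak ΔF/F against a five-second baseline, using a consistent region.

For the pilot, spend two or three weeks on driver plus GCaMP flies. Move on when about eight in ten respond repeatably to 100 mM sucrose, with little response to water. If they fail, suspect poor contact, wax on the sensilla or nerve damage.

Then collect 10 to 15 flies per genotype, blinded and interleaved. Finish each with KCl in the bath to show that silent neurons are alive. If dissection remains unreliable, tip recordings from labellar sensilla test the same question.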